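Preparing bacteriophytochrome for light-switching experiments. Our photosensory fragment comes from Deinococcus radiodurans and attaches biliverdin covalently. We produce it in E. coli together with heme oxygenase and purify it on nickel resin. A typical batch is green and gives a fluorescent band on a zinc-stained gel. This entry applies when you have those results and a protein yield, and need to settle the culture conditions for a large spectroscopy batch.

1. Grow cultures at the usual inducer concentration and at one tenth of it. Heavy expression can leave most chains empty, probably by outpacing biliverdin supply.
2. Analyze both preparations by denaturing intact LC-MS, including the full elution of both forms. Color and zinc staining cannot give the loaded fraction.
3. Divide the deconvoluted holo intensity (about 583 Da above apo) by apo plus holo. This estimates occupancy if ionization is similar.
4. Choose conditions by occupancy as well as yield. The guidance comes from smURFP, so this protein needs its own titration.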